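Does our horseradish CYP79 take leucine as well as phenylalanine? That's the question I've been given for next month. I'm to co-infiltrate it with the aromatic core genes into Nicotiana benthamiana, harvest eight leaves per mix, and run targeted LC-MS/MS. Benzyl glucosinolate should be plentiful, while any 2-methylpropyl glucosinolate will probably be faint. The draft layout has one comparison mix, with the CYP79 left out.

That comparison mix will make some 2-methylpropyl glucosinolate by itself, and adding CYP79A2 makes it go away. My enzyme might remove it too, then replace it with a little of its own. A difference of zero would hide exactly what I'm looking for.

I'll add CYP79A2 as a third mix, since it's active and doesn't use leucine. The core strains and doses stay fixed, every product gets measured in all three, and my method has to reach well below the background peak. The figure will show all three unsubtracted, with the aromatic pathway named in the legend.

For leucine, the most I can credit to the enzyme is its full 2-methylpropyl mean. The least is that mean minus the no-CYP79 mean, floored at zero, assuming it doesn't push up host synthesis. Sampling error comes on top.

A significant rise over the no-CYP79 leaves will let me say the enzyme increases the leucine product. A level reading goes down as unresolved, and my first follow-up will be an oxime assay on microsomes supplied with just leucine.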